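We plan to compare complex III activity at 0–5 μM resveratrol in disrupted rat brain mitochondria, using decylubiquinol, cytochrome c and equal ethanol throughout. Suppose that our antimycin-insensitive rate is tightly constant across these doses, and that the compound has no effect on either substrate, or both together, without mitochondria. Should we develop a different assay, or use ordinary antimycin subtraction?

Ethanol can affect membranes, but yours is matched, so it won't explain a difference between doses. The design does resemble a troublesome one, in which a redox-active additive competes for substrates and invalidates the blank. Higher resveratrol doses can lift the insensitive rate beneath a steady total, probably by a side reaction, giving apparent inhibition that only the separate rates expose.

That false signal requires the background to rise. Yours is constant, and the enzyme-free controls are clear, so any fall in the difference must come from the total. Use ordinary subtraction. Take initial rates with and without antimycin at each dose, subtract, and report the change from each preparation's vehicle with a confidence interval across preparations.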